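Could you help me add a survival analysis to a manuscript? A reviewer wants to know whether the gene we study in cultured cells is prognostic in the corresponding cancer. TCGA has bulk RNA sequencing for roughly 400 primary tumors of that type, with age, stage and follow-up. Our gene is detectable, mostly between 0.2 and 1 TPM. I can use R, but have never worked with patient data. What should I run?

Most people would take the latest release and quote one hazard ratio, which leaves its dependence on quantification invisible. At your expression level, accepted pipelines can rank the same patients quite differently, with correlations down near 0.4, and give your reviewer different answers. That is not established for every scarce transcript, so here is how to find out for yours.

1. Fetch Xena's GDC STAR and legacy RSEM matrices, which need no further logging. Record which is primary before touching outcomes.
2. Build one data frame of primary tumors having both values and complete clinical information, matched by aliquot if possible.
3. Get Spearman and Pearson correlations and the percentage classified alike by the two medians.
4. For each source, run `coxph(Surv(time, event) ~ scale(x) + age + stage, data = d)` on that frame. Scaling makes both effects per standard deviation. If a covariate fails `cox.zph`, stratify both fits alike.
5. Present both estimates, intervals and agreement measures, identifying pipelines and releases.

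Close agreement needs only a brief sensitivity statement. Should the conclusions conflict, stay with your primary result and tell the reviewer that it depends on processing.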